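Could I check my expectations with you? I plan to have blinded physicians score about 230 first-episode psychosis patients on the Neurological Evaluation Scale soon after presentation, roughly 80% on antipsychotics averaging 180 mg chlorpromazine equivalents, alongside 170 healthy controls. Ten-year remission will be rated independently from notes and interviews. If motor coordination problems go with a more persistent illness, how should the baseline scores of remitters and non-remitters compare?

The future non-remitters should have higher, meaning worse, baseline motor coordination scores than the remitters. I'd expect controls to score lowest, remitters in between and non-remitters highest, with plenty of overlap between individuals. The total score may follow the same order, since coordination contributes to it, but the other subscales needn't.

The thing I'd pause over is medication, because drug-induced slowing or tremor can affect tasks such as rapid alternating movements. To create a gap between your outcome groups, though, the future non-remitters would need to be receiving appreciably more drug at that first examination, and enough to impair their performance. An average of 180 mg chlorpromazine equivalents is low, roughly 2 mg of risperidone, and exposure will have been brief. Both groups are being treated before anyone knows their course, and the large differences in treatment that come with persistent illness mostly develop later, when they can't affect a baseline score. Sicker patients might start on slightly more, but a small difference at these doses is unlikely to move coordination much. Any shared drug effect would mainly widen the gap between patients and controls.

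With blinded examiners and independently rated remission, your expectation is sound. If poor coordination marks a more persistent illness, it should already be more evident at presentation in those who go on not to remit.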